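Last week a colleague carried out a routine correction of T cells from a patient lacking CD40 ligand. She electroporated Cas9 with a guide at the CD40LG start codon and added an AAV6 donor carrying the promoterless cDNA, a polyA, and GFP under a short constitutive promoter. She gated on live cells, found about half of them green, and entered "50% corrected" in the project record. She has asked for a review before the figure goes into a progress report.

The entry should say "50% GFP-positive", because these cells could be making essentially no CD40 ligand. The reporter runs independently, and its promoter may suppress the native one despite the polyA. Evidence for this is narrow, so she should check directly.

She should activate edited, unedited and healthy cells, stain for CD40 ligand, and divide the background-corrected positive fraction by the green fraction. A ratio near one supports her figure. A low ratio despite frequent correct integration calls for a cDNA-P2A-GFP donor with no intervening stop codon or promoter, so that fluorescence follows the protein.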